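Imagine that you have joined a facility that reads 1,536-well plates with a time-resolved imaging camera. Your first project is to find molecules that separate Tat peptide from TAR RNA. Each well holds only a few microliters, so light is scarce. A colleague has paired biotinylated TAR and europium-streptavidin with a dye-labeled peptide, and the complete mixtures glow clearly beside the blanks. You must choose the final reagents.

Most people would take the brightest combination, but brightness does not tell you whether the light depends on the binding site. With Tat and TAR, streptavidin on either partner can generate signal that competitors hardly touch. Clustering on its four biotin sites might explain this, although that is unproven. Your camera would faithfully record a real inhibitor as a failure.

So try to destroy the signal before you improve it. Delete the RNA bulge. Separately, replace the peptide's binding arginines. Each change should push the acceptor-to-donor ratio toward background. Then add unlabeled partners, which should compete only when their binding sites are intact.

If your design fails, use FLAG-tagged peptide, europium anti-FLAG and a short Cy5 hairpin, and test again. Keep the RNA short because extra length can add light that does not require the bulge. You may get just five to ten times background, but inhibitors can remove it. We know this for one pair under narrow conditions, so any streptavidin design that passes remains usable.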